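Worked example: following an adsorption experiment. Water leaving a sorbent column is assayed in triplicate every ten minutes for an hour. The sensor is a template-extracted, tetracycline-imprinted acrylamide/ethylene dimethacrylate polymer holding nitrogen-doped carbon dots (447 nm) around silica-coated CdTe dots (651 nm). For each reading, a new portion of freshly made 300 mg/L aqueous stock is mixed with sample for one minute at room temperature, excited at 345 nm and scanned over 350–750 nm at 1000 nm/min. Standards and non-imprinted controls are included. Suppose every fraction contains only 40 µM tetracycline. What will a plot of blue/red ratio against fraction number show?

Tetracycline captured in the imprinted layer quenches the blue carbon dots, while the silica-protected CdTe dots supply a comparatively steady red reference. With mixing time and sensor dose fixed, the ratio depends on tetracycline concentration.

Could bleaching or deterioration in water add a trend? Each scan covers 400 nm at 1000 nm/min, so it lasts just 24 seconds. Every reading also uses a new portion, so light exposure cannot accumulate between fractions, and any slight bleaching is shared by the standards. Only the age of the stock changes, and an hour in room-temperature water is very mild treatment for a cross-linked polymer and silica-coated dots. Neither process should produce an appreciable slope.

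Each fraction therefore gives the same quenching, with the non-imprinted controls quenched less because they bind less tetracycline. The plot will be a horizontal line within triplicate scatter, below the tetracycline-free blank and at the ratio given by the 40 µM standard.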